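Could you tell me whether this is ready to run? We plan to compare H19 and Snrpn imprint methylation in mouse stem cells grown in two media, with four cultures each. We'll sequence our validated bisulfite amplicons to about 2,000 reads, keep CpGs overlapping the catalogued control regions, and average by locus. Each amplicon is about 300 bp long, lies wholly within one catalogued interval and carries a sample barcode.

I paused at the overlap step, because a compulsory criterion can silently remove a whole class of real observations. Demanding DNA fingerprints from two enzymes, for instance, erases those Listeria strains that give a pattern with only one.

With imprints, the damage arises when sequenced CpGs carry the imprint but fall in an annotation's gaps or flanks. Strict overlap then throws away evidence of loss, sometimes nearly all of it. That requires data outside the intervals, however, and your amplicons are entirely inside them. Every CpG you set out to measure will pass, and looser boundaries would return exactly the same sites.

So yes, run it as written. Keep the catalogue coordinates, average the same CpGs in every culture, and compare the media locus by locus.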